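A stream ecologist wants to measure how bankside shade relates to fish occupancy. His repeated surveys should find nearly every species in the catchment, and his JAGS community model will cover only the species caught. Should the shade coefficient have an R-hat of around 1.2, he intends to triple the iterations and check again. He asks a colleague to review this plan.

Running longer is appropriate. Very thorough surveys call for extra care when a model adds unseen species to estimate total richness. In simulated communities fitted that way in JAGS with a Beta(0.001, 1) inclusion prior, they can give huge richness R-hat values, which warrant comparing differently started chains.

His model covers only captured fish, so it has neither inclusion indicators nor an estimated species total to get stuck. He should triple the iterations as proposed and report the shade effect when its traces and R-hat show convergence.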